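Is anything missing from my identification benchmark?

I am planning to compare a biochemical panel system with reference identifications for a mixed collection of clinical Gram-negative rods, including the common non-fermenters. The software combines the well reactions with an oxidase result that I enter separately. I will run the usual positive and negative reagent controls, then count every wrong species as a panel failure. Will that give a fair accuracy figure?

Best answer: It may understate accuracy if you have *Stenotrophomonas maltophilia*. An oxidase product can pass ordinary controls yet read this species positive, which is enough to produce another name. The loss equals its share of the collection times its oxidase-driven error rate. If it makes up a fifth and a quarter are misnamed, you lose five points.

Above all, compare two manufacturers' products on your controls plus ten or so confirmed *S. maltophilia* from outside the benchmark. Use the same overnight blood agar growth and the specified reading times. Evidence is sparse, so your own comparison matters.

Agree beforehand to follow the product that reads this species negative while detecting positive controls, and keep a discordant isolate for lot checks. If you must use the other product, confirm all its positives. Record both readings, retain shared positives, and never derive entries from reference names.

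For misnamed non-fermenters, try the second product and recalculate with unchanged wells before rerunning anything. A correct, high-probability result (at least 85% on MicroScan) implicates oxidase. Report those errors separately, with products, lots and accuracy before and after retesting.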